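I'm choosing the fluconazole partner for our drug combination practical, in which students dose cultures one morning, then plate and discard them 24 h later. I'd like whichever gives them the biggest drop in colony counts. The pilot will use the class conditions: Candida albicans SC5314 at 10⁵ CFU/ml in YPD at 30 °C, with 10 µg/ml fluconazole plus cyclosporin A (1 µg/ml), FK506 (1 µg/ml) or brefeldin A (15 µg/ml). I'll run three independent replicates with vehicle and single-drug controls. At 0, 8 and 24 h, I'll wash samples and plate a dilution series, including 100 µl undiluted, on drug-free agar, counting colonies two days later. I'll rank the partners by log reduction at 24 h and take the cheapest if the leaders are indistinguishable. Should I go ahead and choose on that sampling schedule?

The main thing that samples at 0, 8 and 24 h can miss is a difference in killing speed. Two partners could reach the same final count while one gets there many hours earlier. That would matter if you were comparing kinetics, but your students will see only the 24 h count, which is exactly what you are ranking. Regrowth after 24 h is equally irrelevant because the cultures will have been discarded, and any regrowth before then will be included in your result, as it will in theirs.

The detection limit could produce a tie. Fluconazole alone mostly restrains growth, and these partners can make it lethal, so more than one combination might leave almost empty plates. Plating 100 µl undiluted gives a limit of about 10 CFU/ml, or four logs below your inoculum. If two partners both reach it, you will not know which kills more, but they would give the class the same striking result. Taking the cheaper is then the right decision.

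Drug carried onto the plates could exaggerate killing, but washing and using drug-free agar address that, and two days should allow most survivors to form visible colonies. The single-drug controls will show whether a partner is toxic by itself. Medium, temperature and inoculum can all alter these interactions, but you have matched them to the practical, so I expect the ranking to carry over. Three independent replicates may not resolve a small difference, though they should reveal one large enough to matter in student hands.

I am confident that this pilot answers the question you have. Go ahead with that schedule, rank on the 24 h reduction and take the cheapest if the leaders tie.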